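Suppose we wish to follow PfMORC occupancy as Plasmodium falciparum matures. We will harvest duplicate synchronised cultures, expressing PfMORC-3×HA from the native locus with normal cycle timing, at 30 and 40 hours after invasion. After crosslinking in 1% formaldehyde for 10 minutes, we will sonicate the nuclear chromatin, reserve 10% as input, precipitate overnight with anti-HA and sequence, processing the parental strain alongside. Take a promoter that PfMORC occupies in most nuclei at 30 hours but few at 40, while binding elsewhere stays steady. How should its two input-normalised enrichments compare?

The signal begins as promoter copies carrying PfMORC. Between 30 and 40 hours the parasite replicates its genome and multiplies its nuclei, so the later sample contains more copies of this promoter. Those copies also enter the input, however, so dividing by input leaves a measure of occupancy per copy. The stated fall in occupied nuclei survives that division.

Formaldehyde captures only some of the bound protein, and nuclear isolation and sonication leave some chromatin behind in the debris. Schizonts could fix or shear differently from trophozoites. General losses largely cancel, because input and precipitate come from the same soluble chromatin, as does much of the amplification bias against AT-rich promoters. To erase a change from most nuclei to few, recovery of the bound copies would have to improve severalfold at this promoter relative to other sites. Nothing here suggests that.

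The antibody then recovers a fraction of the tagged fragments, along with background DNA that the parental strain reveals. Sequencing converts this material into shares of a library, which could conceal a genome-wide loss of binding. Here binding elsewhere stays steady, and one promoter contributes too few reads to shift the total. The other peaks also provide a check on precipitation efficiency at each stage.

The promoter should therefore show clearly higher input-normalised enrichment at 30 hours than at 40, when it should fall towards the parental background. Background reads may compress the difference, so the fold change need not equal the ratio of occupied nuclei.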